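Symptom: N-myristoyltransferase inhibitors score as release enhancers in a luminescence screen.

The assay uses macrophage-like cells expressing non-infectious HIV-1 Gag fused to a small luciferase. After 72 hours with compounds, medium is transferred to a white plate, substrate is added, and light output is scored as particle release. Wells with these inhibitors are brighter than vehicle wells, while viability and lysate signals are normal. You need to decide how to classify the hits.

Explanation: Luciferase produces light whether its Gag partner is in a particle or free in solution. Blocking myristoylation prevents assembly, yet unassembled Gag can apparently still reach the medium. Total supernatant Gag can rise around threefold while particles become undetectable, so a strong assembly blocker can score as an enhancer. Normalizing to lysate signal leaves this error in place.

Action: Classify these hits by pelleted Gag.

1. Repeat the treatment in larger cultures at a nontoxic dose that reduces myristate-analog incorporation.
2. Clear the medium at 3,000 g for 10 minutes and read an aliquot as total supernatant signal.
3. Pellet the rest through 20% sucrose at about 120,000 g for one hour at 4°C, and blot equal proportions for Gag.
4. Divide total, pelleted and cellular values by their matched vehicle values.

Brighter medium with a weaker pellet and unchanged cellular Gag indicates blocked assembly. Evidence for the size of the rise is thin, and other fusions may differ. Read luminescence in the layer above the cushion to check for soluble reporter.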